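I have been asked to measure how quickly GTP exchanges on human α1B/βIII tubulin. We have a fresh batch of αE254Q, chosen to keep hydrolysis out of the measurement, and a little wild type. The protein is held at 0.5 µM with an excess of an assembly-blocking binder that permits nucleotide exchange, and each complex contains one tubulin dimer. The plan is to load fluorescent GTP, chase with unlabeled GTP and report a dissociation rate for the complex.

My first question is whether this mutant can stand in for normal GTP-tubulin. I would doubt it if I were building microtubules to represent the GTP cap. Pure αE254Q polymer grows and nucleates too fast, curves and probably shows only half the cap's expansion. For that job I would start from 20% αE254Q with 80% αE254N and tune the ratio to wild-type growth.

However, those faults belong to the assembled lattice, which probably amplifies a small change repeated at every interface. My dimers are sequestered one by one. Residue 254 of α-tubulin acts on the nucleotide of a neighboring dimer, and here there is no neighbor. Adding a second mutant would interrupt nothing and would merely put two proteins in the cuvette.

I will therefore use αE254Q alone. I will chase with a large excess of unlabeled GTP, fit F(t) = F∞ + A·exp(−kt), and check that doubling the chase leaves k unchanged. The wild type will serve as my routine control, and I will report k for the binder-bound dimer.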